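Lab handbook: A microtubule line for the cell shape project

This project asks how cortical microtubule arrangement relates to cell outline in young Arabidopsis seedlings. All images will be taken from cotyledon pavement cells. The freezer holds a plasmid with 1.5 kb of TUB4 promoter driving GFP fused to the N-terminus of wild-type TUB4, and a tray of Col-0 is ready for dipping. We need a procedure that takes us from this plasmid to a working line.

Use the plasmid as it is. Wild-type GFP-TUB4 gives trouble in roots, where it stays cytosolic and a Thr166-to-alanine substitution is the remedy. Cotyledons are aerial tissue, where the unmodified fusion labels microtubules, so this project needs no mutagenesis.

1. Verify the plasmid by sequencing. Confirm that GFP is in frame with the complete TUB4 coding sequence, since freezer stocks can be mislabelled. A plain cDNA without a special linker is adequate.

2. Keep the native promoter. The 1.5 kb fragment is sufficient, whereas 35S-driven GFP-TUB4 makes seedlings grow and survive less well.

3. Dip the plants and recover about ten independent lines. Expression varies with insertion site, so it helps to have a choice.

4. Screen pavement cells at the age you will study. Keep lines with sharp filaments and a dim cytosol. A reporter should always be judged in the cells that will supply the data.

5. Put a number on the labelling. Draw a line across a cell, count the filaments that cross it and divide by its length. Hold the microscope settings constant so that candidates can be compared fairly.

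6. Check the signal against an independent microtubule label. Matching intensity peaks show that the fusion traces the real array. If a cell type looks sparse, antibody staining can reveal whether it lacks microtubules or merely lacks label.

7. Grow the chosen lines beside untransformed Col-0. Compare cotyledon cell shape, root elongation, skewing and cell-file twisting, because some microtubule markers cause helical growth. These checks need no root fluorescence.

8. Bulk seed from healthy, well-labelled lines and begin imaging. Do not discard a line for a diffuse glow in its roots, because that is expected of this fusion and does not affect the cotyledon measurements.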